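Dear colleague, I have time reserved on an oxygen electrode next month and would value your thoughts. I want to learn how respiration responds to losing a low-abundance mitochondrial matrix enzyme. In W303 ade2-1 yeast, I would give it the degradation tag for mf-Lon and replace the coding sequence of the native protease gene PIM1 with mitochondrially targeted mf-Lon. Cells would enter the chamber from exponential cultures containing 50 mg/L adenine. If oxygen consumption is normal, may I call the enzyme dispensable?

You first need evidence that the enzyme is gone. In W303 ade2-1, mf-Lon visibly depletes overexpressed, tagged mitochondrial GFP only after adenine runs low. Should your enzyme follow suit, you would be measuring cells that still contain it. A scarce protein, though, might already be lost in high adenine.

Before your booking, grow the tagged strain with and without mf-Lon in high adenine. Wash and divide each between 50 and 2 mg/L adenine, holding glucose constant. About four hours later, blot mitochondria and compare each sample with its mf-Lon-free partner.

Keep the PIM1 replacement, which depletes less efficiently than ADH1-driven expression but preserves normal respiratory growth. It raises mitochondrial DNA content, so bring a protease-only strain to the electrode too, and treat all strains identically.

If neither medium gives loss, run the GFP reporter and confirm genotype, protease expression and tag before trying longer induction. If both do, keep your medium and compare against the control strains. If loss requires low adenine, grow to OD600 1.2–1.5, wash, resuspend near OD600 3 in minimal medium with 1% glucose and 2 mg/L adenine, and measure respiration four hours later.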